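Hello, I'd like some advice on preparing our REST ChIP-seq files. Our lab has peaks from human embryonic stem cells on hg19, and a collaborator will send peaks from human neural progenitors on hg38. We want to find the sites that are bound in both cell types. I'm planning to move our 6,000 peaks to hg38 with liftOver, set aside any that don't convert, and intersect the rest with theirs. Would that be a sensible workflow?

Yes, that workflow is appropriate. A second alignment source matters when peaks are being declared non-alignable between species, since liftOver can fail on regions that a multispecies alignment places. Both of your datasets are human, and you are simply updating coordinates from one assembly to another, which is ordinary liftOver's job. Use the hg19-to-hg38 chain with the usual settings, and record the leftovers as "not mapped by liftOver". Then intersect the converted peaks with your collaborator's file to get the sites bound in both cell types.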